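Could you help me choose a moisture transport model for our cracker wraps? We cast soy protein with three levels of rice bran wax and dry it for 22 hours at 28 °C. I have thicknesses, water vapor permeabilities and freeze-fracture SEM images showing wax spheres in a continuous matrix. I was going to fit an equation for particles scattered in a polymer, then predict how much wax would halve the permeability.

SEM contrast on a metal-coated fracture comes mostly from topography, so a matrix can appear continuous even when its outer zones are rich in wax. That matters for your prediction. Surface layers resist vapor in series with the core, and your equation would wrongly credit their effect to the spheres.

Settle the geometry before fitting.

1. Remake each formulation with Sudan III in the wax, keeping your drying conditions. Include a film without wax.
2. Give priority to cross-sections under differential interference contrast at around 200×. Look for stained bands along both boundaries, using the control to recognize edge artifacts. The lower band can be the thicker one even when wax creams upward.
3. Survey the top and underside separately by SEM at 1000–2500×, covering several areas because deposits may be patchy.

Keep your particle model if the stain is distributed throughout and neither surface suggests enrichment. If there are bands, start from total thickness/permeability = the sum of each layer's thickness/permeability, which assumes continuous layers. Evidence for overlooked layering is narrow, and low permeability alone cannot establish it in your wraps.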